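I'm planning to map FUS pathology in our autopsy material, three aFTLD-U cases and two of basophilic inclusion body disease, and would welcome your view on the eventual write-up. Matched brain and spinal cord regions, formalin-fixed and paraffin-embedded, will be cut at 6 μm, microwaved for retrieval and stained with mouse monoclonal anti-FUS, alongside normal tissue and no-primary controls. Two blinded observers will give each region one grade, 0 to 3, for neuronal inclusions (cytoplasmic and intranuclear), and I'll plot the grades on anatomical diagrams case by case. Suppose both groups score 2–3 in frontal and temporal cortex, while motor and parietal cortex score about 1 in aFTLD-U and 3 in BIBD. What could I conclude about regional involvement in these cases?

One consideration is whether a single grade for cytoplasmic and intranuclear inclusions could turn a difference in inclusion type into an apparent difference in burden. To create a gap between grades 1 and 3, intranuclear inclusions would have to make up much of the BIBD score. They are, however, characteristic of aFTLD-U and rare or absent in BIBD, while cytoplasmic inclusions predominate in the neocortex in both. Pooling would, if anything, slightly narrow the observed gap. Both types are also FUS pathology, so combining them suits a question about regional involvement.

Prolonged fixation can weaken FUS staining, and severe neuronal loss can reduce the number of inclusions left to count. Either would have to affect motor and parietal cortex selectively in all three aFTLD-U cases. Strong frontal and temporal staining in the same brains argues against a general staining failure, and neuronal loss in aFTLD-U is usually greatest in those high-scoring regions. Neither is a likely explanation, and normal nuclear FUS staining and neuronal density can be checked on the existing slides.

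The supported conclusion is that, in these five cases, both groups have moderate to severe frontal and temporal neuronal FUS pathology, while motor and parietal cortex are heavily involved in BIBD and only mildly involved in aFTLD-U. The BIBD cases thus show a broader distribution of heavy cortical involvement, with relative sparing of motor and parietal cortex in aFTLD-U. The case-by-case diagrams are an appropriate way to present this, with the grades described as semiquantitative measures of total neuronal inclusion burden.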